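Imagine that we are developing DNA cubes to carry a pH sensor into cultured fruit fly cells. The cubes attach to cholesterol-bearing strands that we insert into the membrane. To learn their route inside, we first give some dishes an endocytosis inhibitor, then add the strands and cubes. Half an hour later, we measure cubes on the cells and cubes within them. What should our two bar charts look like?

Your first sketch probably shows less inside and more outside. That assumes the cubes still stick equally well, yet pretreatment can weaken attachment even with an artificial anchor. Draw both bars below control, leaving the size of the surface drop open. Then subtract background from your measurements and express each as a fraction of its vehicle control. Did the inside fall much further? Entry is probably impaired. Did they fall alike? Lost binding might be the whole story. The evidence comes from one cell type, so test your fly cells by measuring binding in the cold.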